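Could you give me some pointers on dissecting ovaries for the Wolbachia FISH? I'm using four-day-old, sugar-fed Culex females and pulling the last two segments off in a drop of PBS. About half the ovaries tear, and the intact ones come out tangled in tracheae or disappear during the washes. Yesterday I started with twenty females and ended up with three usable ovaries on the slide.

I'd stop pulling the ovaries out by the tip, fix them before cleaning, and wash them in a basket. Sugar-fed ovaries are tiny and tethered by tracheae, so pulling tends to tear them.

- Chill the females, dip them briefly in 70% ethanol to wet the cuticle, and rinse in PBS. Dissect a few at a time over a black background.
- Hold the base of the abdomen and slit its side with a minuten pin or fine needle. Open the cuticle, cut the main tracheae, and ease the ovaries out. Leave the last segment attached as a visible handle.
- Move them straight into fresh 4% formaldehyde in PBS with 0.1% Tween 20 for 20 to 30 minutes at room temperature. Keep solutions RNase-free if your probes target rRNA.
- Trim the large tracheae after fixation, when the tissue is firmer. Leave the fine ones, which run into the ovary and will rip it if pulled.
- Wash in a 40 to 70 µm cell strainer or small mesh basket, moving it between wells. Keep 0.1% Tween in the PBS washes, since untreated tissue sticks to plastic. For transfers, use a cut tip rinsed in BSA.
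- Remove the handle only once they are in mountant, and support the coverslip with tape spacers. Gently teasing the ovarioles apart gives a clearer view.

If you have no baskets, use a glass well dish and change solutions under the microscope, always leaving the tissue covered. Put the waste in a second dish so you can rescue strays. Tracheae autofluoresce, so include a no-probe control and, ideally, Wolbachia-free ovaries.

Practice on five spare females and count the ovaries after each step to see where any losses remain. If tearing persists and your question allows it, use females about 24 hours after a blood meal. Their ovaries are much easier to handle, though the stage differs and yolk adds background.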